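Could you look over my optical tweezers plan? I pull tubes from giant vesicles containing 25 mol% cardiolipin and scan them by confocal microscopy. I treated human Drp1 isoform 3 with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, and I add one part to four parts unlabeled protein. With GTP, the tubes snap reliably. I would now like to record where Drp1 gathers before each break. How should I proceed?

Test your labeled stock by itself before pulling more tubes. That Alexa treatment essentially abolishes lipid-stimulated GTPase activity, even at about one dye per monomer, and can also prevent binding. The unlabeled protein could be making every cut while your scans miss working scaffolds.

1. Prepare replacements. Fuse monomeric EGFP to either terminus, or label cysteines with BODIPY-FL iodoacetamide, then check solubility and aggregation. Either fusion can lose over half its activity, and the C-terminal one may be poorly soluble. BODIPY can preserve stimulated activity, but it raises basal activity, possibly through aggregation, and severing has not been demonstrated with it.

2. Assay each probe without unlabeled protein, running wild type in parallel. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Follow phosphate release with malachite green. Divide the rate with liposomes by the rate without, and reject ratios near one. Compare absolute rates too.

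3. Incubate each remaining probe alone with tubes for ten minutes, wash, and confirm binding.

4. Image a probe that passes both tests. One working option is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1, in the same buffer with 1 mM GTP at 25 °C.

5. Using a lipid dye, compare the fraction of tubes cut against unlabeled Drp1 at matched radii. If cutting suffers, lower the probe's share, but check your tubes first. Without adaptors, fission needs about 20 mol% cardiolipin, declines above a 200 nm radius and fails above 250 nm.

Results differ between labs, including on which terminus tolerates GFP better, so let steps 2 and 3 decide for your own preparations.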